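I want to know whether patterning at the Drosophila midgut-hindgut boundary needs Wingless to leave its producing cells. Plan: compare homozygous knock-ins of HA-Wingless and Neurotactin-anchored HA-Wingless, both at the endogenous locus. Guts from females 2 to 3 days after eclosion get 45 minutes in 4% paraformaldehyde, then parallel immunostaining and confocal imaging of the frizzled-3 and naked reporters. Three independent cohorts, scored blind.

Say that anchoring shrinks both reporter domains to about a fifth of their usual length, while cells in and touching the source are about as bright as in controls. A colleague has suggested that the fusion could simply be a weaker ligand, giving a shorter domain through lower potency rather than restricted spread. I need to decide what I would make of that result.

A reporter domain ends where signalling falls below a threshold, so either lower potency or restricted movement could shorten it. The explanations differ near the source. A weaker ligand that spreads normally should lower the whole profile, whereas an active tethered ligand should preserve local signalling and lose the distant response.

A rough calculation shows how much weakening would be needed. For an exponential gradient, domain length is proportional to the logarithm of source activity divided by threshold. If control activity starts at ten times threshold, shrinking the domain to a fifth requires it to start at only about 1.6 times threshold. If it starts at a hundred times threshold, it must fall about fortyfold, to 2.5 times threshold. Either way, cells at the source should look like those near the fading edge of a control domain. Instead, both reporters remain about as bright as normal.

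Reporter saturation could conceal some loss of potency. To explain this result, however, both reporters would have to go from barely detectable to maximal over a very narrow range of activity. A graded decline in the control images, acquired below detector saturation, would argue directly against that. A modest potency difference remains possible, but is unlikely to account for an 80% contraction.

The result would therefore best be read as restricted spread: anchored Wingless signals effectively to cells in and touching the source, but the normal range of target expression at this boundary requires Wingless to leave its producing cells. The two ligands need not be exactly equipotent for that conclusion to hold. Extending it to cell fates or boundary structure would require scoring those features too.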